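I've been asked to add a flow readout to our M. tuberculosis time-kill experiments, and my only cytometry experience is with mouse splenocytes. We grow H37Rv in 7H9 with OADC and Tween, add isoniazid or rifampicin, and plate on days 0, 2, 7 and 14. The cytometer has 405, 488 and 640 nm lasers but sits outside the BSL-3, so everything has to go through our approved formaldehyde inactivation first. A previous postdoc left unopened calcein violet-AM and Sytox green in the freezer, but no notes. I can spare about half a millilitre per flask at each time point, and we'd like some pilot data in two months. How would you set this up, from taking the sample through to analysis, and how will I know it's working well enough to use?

Stain live, then fix, because calcein needs active esterases and fixing first lets Sytox in. Both stains survive formaldehyde.

- Plate 100 µL for CFU. Wash the remainder into PBS with 0.05% Tween.
- Per 100 µL, start with 0.5 µL calcein violet-AM (one vial freshly dissolved in 25 µL DMSO) and 0.2 µM Sytox, for 60 minutes at 37°C in darkness. Pellet, resuspend in fixative and inactivate exactly as approved.
- Acquire at a consistent interval after fixation, using 405 nm (450/50) and 488 nm (530/30). Bacilli need logarithmic scatter, slow flow and a low side-scatter threshold set against filtered buffer.
- Collect 20,000 cells with counting beads. Set the calcein threshold on unstained cells and check spillover with single stains. Draw polygons around dual-stained untreated and heat-killed controls, since quadrants can misclassify live cells with background Sytox.

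Spend month one on live/heat-killed mixtures. Proceed when three runs fall within about ten percentage points of expectation. Untreated log-phase cells should read roughly 90 to 95% calcein-only, though confirm this in your medium. If lower, check gates and culture age before blaming fixation. Ageing cells turn double positive, so always include age-matched untreated controls. Keep plating, since staining can lag killing, especially with rifampicin, and won't resolve several logs of kill.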